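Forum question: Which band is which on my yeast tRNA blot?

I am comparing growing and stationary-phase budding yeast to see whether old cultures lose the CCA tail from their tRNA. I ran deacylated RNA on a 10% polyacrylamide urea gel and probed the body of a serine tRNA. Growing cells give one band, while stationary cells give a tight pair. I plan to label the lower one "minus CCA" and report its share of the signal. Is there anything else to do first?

Best answer: Identify the bands by their 3′ ends, because close tRNA bands need not run in length order. In starved Trypanosoma brucei, CCA-less threonine tRNA runs above the intact form on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. Your yeast tRNA could go either way.

Ligate an adapter to your deacylated RNA using a splint that requires complete CCA, and run it beside a no-ligase control. The band that shifts is intact. Confirm that the other moves to the mature position after treatment with CCA-adding enzyme, then label them.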